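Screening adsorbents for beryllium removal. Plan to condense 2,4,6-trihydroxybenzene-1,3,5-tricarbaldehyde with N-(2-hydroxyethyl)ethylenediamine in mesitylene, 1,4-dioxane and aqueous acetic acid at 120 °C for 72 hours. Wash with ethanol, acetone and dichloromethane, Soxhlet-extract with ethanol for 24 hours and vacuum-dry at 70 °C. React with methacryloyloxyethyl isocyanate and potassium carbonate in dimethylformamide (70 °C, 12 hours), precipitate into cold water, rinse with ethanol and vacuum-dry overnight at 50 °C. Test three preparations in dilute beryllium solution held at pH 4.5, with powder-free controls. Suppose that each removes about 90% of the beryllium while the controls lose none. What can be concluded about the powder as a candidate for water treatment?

The obvious reading is that the powder takes up beryllium reproducibly. Dilute beryllium stays largely dissolved at pH 4.5, and the unchanged controls exclude precipitation from the starting solution or loss to the vessel walls.

Could mesitylene or dioxane remain trapped and undermine this? They would have to survive three solvent washes, a day of Soxhlet extraction, vacuum drying, 12 hours in hot dimethylformamide, precipitation into water, and another rinse and drying. Both dissolve readily in ethanol, and dioxane also mixes freely with water, so only traces at most should remain. Neither could remove appreciable beryllium from water, whereas the oxygen and nitrogen donors in the powder provide plausible binding sites. Residual solvent is therefore no reason to discount the result or the material.

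The straightforward reading holds. The powder removes about 90% of the beryllium at this dose, concentration and pH, consistently across three preparations, and is a promising candidate. It should advance to measurements of capacity, uptake rate, selectivity in real water and regeneration.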